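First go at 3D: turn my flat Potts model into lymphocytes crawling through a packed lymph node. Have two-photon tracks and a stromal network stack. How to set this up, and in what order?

I'd build it in stages, starting with one cell, then the crowd, then the stroma, so that each mismatch has one likely cause. First extract your targets from the tracks: speeds, turning angles, arrest fraction and mean squared displacement. Naive T cells typically average 10 to 12 µm/min.

Use a periodic box 100 µm across with 1 µm voxels, cell volumes around 150 voxels and a 26-voxel neighbourhood. Retune temperature and the volume and surface constraints until one cell stays intact, because 2D values won't transfer. Add a persistent direction with a memory of a couple of minutes, or use the Act model if amoeboid shape and stop-and-go movement matter.

Next, pack a 50 µm test box to 90 to 95% with near-neutral adhesion. If it jams, soften the surface constraint before increasing motility. As you tune, count connected pieces per cell, allowing for the periodic edges, because crowded, propelled cells can fragment and slip through neighbours, inflating their speed. If they split, rerun with a connectivity constraint that works in 3D, and check that a lone cell still crawls realistically.

Then segment the stroma, resample it to cubic voxels and import it as a frozen cell type, mirroring it if the edges don't join. Check fibre thickness, since axial blur can close real gaps, and reduce the cell count to fit the free space.

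Do the final fit in this full model, discarding the settling period. Sample at your microscope's frame interval and crop unwrapped tracks to its imaging volume, because fast cells leave thin stacks sooner. Keep one movie aside for validation.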